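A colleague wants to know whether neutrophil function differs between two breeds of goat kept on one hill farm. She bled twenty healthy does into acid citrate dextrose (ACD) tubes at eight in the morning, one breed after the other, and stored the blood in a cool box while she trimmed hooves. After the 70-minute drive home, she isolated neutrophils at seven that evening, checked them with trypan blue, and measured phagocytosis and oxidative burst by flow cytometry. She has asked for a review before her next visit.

The eleven-hour wait is the main weakness. Neutrophils are short-lived, and in chilled blood from healthy cattle about a third or more become apoptotic within half a day. ACD protects them no better than EDTA. Her results could therefore reflect how each breed's cells tolerate storage. The cattle working limit of three hours rests on few animals and is unverified for goats, so she should adopt it provisionally and proceed as follows.

1. Start isolation by 11:00 if the first doe is bled at 08:00. Bleeding time is 180 minutes minus packing, travel, handover and a margin. Allowing 10, 70, 10 and 20 minutes leaves 70 minutes.
2. Send the tubes ahead with a driver to someone waiting at the bench. Alternatively, isolate at the farm, or bleed just before leaving if time relative to feeding can stay constant. Divide the herd into batches if needed.
3. Alternate breeds and log every tube's interval from draw to isolation. Measured phagocytosis can shift even during the first few hours.
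4. Replace trypan blue, which scores early apoptotic cells as living, with annexin V and propidium iodide. Identify neutrophils with a granulocyte marker verified for goats, and remove only debris by scatter so that dying cells remain in the count. Divide double-negative neutrophils by all neutrophils to obtain viability.
5. Hold glucose in the assay medium constant and report it. Added glucose can boost the burst and might conceal a deficit, so consider wells with none and with 7.2 mM.
6. Before collecting the real samples, take two tubes from each of several does. Process one at once and the other after the longest intended wait. Count the preparations that reach a preset threshold, such as 80% viability, since an average can hide failures. Shorten the wait if the delayed tubes fall short.

In the breed comparison itself, she should plot each outcome against delay.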